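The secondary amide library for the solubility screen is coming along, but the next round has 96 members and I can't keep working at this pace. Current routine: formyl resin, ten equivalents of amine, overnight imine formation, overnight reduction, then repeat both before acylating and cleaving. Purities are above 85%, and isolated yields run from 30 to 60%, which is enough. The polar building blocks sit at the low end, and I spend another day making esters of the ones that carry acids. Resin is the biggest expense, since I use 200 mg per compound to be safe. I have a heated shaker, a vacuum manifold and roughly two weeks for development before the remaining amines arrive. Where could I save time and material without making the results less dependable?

The biggest savings are a single, one-pot reductive amination and less resin. At 1 mmol/g, 50 mg gives about 5 mg of a compound of molecular weight 350 even at your lowest yield. If that covers the screen, your resin bill falls by three quarters.

Start with five equivalents of amine at 0.3 to 0.5 M in DMF containing 1 to 5% acetic acid. Shake for an hour, add five equivalents of sodium cyanoborohydride, and continue overnight at 50 °C, vented in a hood because HCN can form. Triacetoxyborohydride at room temperature is a good cyanide-free alternative for readily soluble amines.

In the first week, compare four hours against overnight, and five equivalents against ten, on six amines including your worst polar ones. Use your current method as the control and quantify cleaved product, since poor loading can still give excellent purity. Add DMSO for poorly soluble amines.

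Buy the acid-bearing blocks as tert-butyl esters where possible, since strong TFA unmasks them during cleavage. Loading them unprotected is worth trying if they dissolve, but acylate with a preformed active ester to limit activation of the free acid. For poorly soluble ω-amino acids, use 20 equivalents in 3:2 acetic acid/methanol overnight at 37 °C with 3 Å sieves (about 1.7 g per 50 mg of resin) to drive imine formation. Decant the suspension from the sieves, then reduce overnight with 30 equivalents of cyanoborohydride. Sieves give better loading than trimethyl orthoformate here on indole aldehyde resin, but compare both if your linker differs.

Use the second week to rehearse 24 compounds, reacting in vials and washing in a filter plate on the manifold, because warm filter plates tend to leak. Reserve double treatments and 100 mg portions for the classes that fall short.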